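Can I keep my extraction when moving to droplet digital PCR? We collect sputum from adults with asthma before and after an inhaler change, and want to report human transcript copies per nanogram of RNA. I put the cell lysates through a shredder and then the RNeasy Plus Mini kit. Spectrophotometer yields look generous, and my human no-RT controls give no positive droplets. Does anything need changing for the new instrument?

Best answer: Change the lysis, because your "per nanogram" may include plenty of bacterial DNA. Droplets count targets accurately but cannot correct an inflated denominator, and human no-RT controls cannot see this contaminant. A shredder only thins the lysate. Tough bacteria probably stay whole, and the gDNA eliminator captures only DNA that has been released.

Put roughly a million cells in 350–600 µL of Buffer RLT Plus, allowing for liquid the beads will hold back. Add a mixture of 0.5 and 1.0 mm ceramic beads and vortex for 5 minutes. After 1 minute at 12,000 × g, send the supernatant through the eliminator and purify the flow-through. Leave DNase out, since clearing this DNA enzymatically can take several rounds and damages RNA.

Support for this is modest and comes from COPD sputum, so split a few of yours and extract with and without beads. Test both by PCR with universal bacterial primers, without reverse transcription, after confirming that the polymerase alone gives no band. Bacterial RNA will still contribute to your nanograms, so normalise to human reference transcripts too.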